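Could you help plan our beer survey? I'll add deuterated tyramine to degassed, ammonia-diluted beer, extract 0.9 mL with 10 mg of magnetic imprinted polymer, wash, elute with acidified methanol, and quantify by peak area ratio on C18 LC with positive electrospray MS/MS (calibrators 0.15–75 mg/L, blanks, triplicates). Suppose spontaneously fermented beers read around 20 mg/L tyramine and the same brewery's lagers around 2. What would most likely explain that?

Sour beers and lagers carry different acids, phenolics and amines, and some could survive the wash and alter tyramine's ionisation. However, your deuterated standard elutes almost with tyramine and experiences nearly the same suppression. A slight isotope shift on C18 might leave an error of roughly a few to tens of percent, whereas your result would require a tenfold difference in how two overlapping peaks respond.

The extraction deserves a look too. Acidic beer consumes some ammonia, changing tyramine's charge and binding, while other amines compete for the polymer. Because the standard goes in first, these losses, along with those to washes and tube walls, affect both forms equally. The usual side-chain deuterium labels also withstand dilute ammonia and acidified methanol, so the ratio should be preserved.

Acidified methanol could also release leftover template if the polymer was imprinted with tyramine itself. But the gap of 18 mg/L corresponds to about 16 µg per 0.9 mL of undiluted beer, and every tube gets the same polymer and eluent. Bleed large enough to matter would show in your extracted blanks, and would raise both styles together, shrinking the fold difference.

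The likeliest explanation is that the spontaneously fermented beers really contain about ten times more tyramine. Their mixed flora includes lactic acid bacteria, some of which decarboxylate tyrosine, a reaction that consumes protons and helps them tolerate acid. Long maturation gives them time, and yeast autolysis supplies more precursor. Making the extra 18 mg/L takes only about 24 mg/L of tyrosine, which wort can readily provide. Pure-culture lagers largely exclude these bacteria, leaving a low background, much of it from raw materials. Your plan is suitable as it stands.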